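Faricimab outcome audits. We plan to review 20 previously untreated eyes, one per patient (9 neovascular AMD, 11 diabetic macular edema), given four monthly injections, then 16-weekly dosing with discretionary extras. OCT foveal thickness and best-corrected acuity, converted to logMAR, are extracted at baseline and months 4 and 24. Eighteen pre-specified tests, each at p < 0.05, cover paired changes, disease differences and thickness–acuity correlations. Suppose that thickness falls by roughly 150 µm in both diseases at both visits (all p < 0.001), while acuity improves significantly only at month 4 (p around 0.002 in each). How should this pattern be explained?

Let's first count what chance could supply. Eighteen tests at 0.05 would give about 0.9 false positives if nothing changed. But a Bonferroni threshold is about 0.0028, which all four thickness results and both early acuity results pass. Multiple testing is therefore a poor explanation.

Next we compare rates. Fluid clears over weeks, and vision recovers as far as surviving photoreceptors allow. Atrophy, fibrosis, ischaemia and cataract accumulate over years and can erode acuity without thickening the retina. Sixteen-weekly dosing could let fluid return, but a sustained 150 µm reduction argues against major relapse.

Could the late gain simply be harder to detect? With about ten eyes and a rough standard deviation of 0.25 logMAR for change, we need a gain of around 0.18, nearly two lines, to reach significance. A useful benefit could easily miss that as eyes diverge.

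So we read this as real, sustained anatomical improvement and a real early visual gain, consistent with treatment, with visual benefit at month 24 unproven. Thickness and acuity are only loosely coupled, so the pattern is unsurprising. Before saying that vision faded, we should estimate the paired change from month 4 to month 24 with its confidence interval.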